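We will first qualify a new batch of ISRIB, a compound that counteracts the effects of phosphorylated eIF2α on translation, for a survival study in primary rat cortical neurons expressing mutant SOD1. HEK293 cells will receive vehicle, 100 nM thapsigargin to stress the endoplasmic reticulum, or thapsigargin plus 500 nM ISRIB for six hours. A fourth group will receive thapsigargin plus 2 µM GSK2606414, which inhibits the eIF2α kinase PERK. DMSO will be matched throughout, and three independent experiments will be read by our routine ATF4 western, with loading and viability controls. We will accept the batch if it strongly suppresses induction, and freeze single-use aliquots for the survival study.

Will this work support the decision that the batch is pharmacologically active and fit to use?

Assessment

The main way a good batch could fail this test is if the stress overwhelmed it. ISRIB stabilizes the active form of eIF2B, and sufficiently high levels of phosphorylated eIF2α can override that protection. However, 100 nM thapsigargin in HEK293 cells is an ordinary challenge under which ATF4 induction remains sensitive to ISRIB, and 500 nM is far above its low nanomolar half-maximal concentration. You are also asking for strong suppression, so a little residual ATF4 would not make you reject good material.

Could an inactive batch pass instead? ATF4 is short-lived, so its band could fade simply because cells were dying or a lane was underloaded. Your viability and loading controls address those explanations, matched DMSO removes the solvent as a cause, and three independent experiments make a chance loss of signal unlikely. Six hours is also long enough for robust induction while generally preceding substantial death at this dose.

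Next, the ATF4 signal has to depend on the pathway ISRIB acts on. Thapsigargin depletes calcium in the endoplasmic reticulum, activating PERK, which phosphorylates eIF2α and thereby favors ATF4 translation. GSK2606414 interrupts that chain upstream of ISRIB. If it suppresses ATF4 and your batch does not, suspicion falls on the batch, whereas failure of both points to the assay. Its off-target effects at 2 µM matter little in that limited role.

That leaves the move from a human cell line to rat neurons. eIF2B is highly conserved, and ISRIB is active in rodent neurons, so activity in HEK293 cells is relevant evidence about the material. Whether it protects against mutant SOD1 is the question for the survival study itself, and qualifying the batch does not require that answer.

Yes, I am confident that this work will support your decision. Strong, reproducible suppression of ATF4 in viable cells shows that the batch is pharmacologically active and fit to use, so go ahead as planned and freeze your single-use aliquots once it passes.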